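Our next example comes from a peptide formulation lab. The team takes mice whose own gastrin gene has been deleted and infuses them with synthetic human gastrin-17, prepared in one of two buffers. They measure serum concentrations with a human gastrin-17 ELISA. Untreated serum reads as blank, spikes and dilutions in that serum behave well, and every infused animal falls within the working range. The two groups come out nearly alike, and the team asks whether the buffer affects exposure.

Analyse these concentrations just as they stand. You would need serum from known high-gastrin mice if you were asking an unproven human kit to detect the mouse's own hormone, because it might miss a real rise. But look at what is circulating here. It is human gastrin, the kit's intended target, and it is measurable in this serum. So take logs, calculate the difference between group means with a Welch interval, and exponentiate. A tight interval around one tells you that the two buffers give similar exposure.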